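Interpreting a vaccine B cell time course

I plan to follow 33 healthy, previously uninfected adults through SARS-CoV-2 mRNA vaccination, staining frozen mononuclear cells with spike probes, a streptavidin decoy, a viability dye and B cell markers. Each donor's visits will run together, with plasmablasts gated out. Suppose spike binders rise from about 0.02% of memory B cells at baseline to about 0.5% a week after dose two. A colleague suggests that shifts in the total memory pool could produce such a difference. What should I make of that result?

Your colleague is right that a percentage depends on its denominator, and pairing visits only cancels stable differences between donors, such as age. It doesn't cancel a change in the memory pool after vaccination. But going from 0.02% to 0.5% is a 25-fold rise. With spike binders unchanged in number, about 96% of the other memory cells would have to leave the blood or your gate. Vaccination causes much smaller, transient shifts, and even a halving would only bring you to 0.04%.

The other relevant difference between visits is the burst of plasmablasts after dose two, but you gate those out. Your decoy, viability dye and shared runs also make a nonspecific rise of this size unlikely. The baseline probably consists of a few cross-reactive cells plus background, so the exact fold change is less certain than the increase itself.

I would read this as a real vaccine-induced expansion of circulating spike-binding memory B cells, including recently activated ones at this early visit. You can show your colleague total memory cells as a fraction of live lymphocytes from the same files, but pool shifts are not a credible explanation.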